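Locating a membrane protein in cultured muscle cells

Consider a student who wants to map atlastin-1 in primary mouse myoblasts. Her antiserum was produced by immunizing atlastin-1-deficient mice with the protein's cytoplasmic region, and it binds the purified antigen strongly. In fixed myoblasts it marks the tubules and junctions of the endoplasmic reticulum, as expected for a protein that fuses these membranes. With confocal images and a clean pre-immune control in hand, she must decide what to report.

Staining reflects both how well a serum binds each protein and how much of that protein is present. An abundant, weakly recognized paralog can therefore outshine a scarce target. Atlastin-1 is enriched in brain, while atlastin-2 and atlastin-3 occupy the reticulum in many other tissues. A knockout host can make antibodies that bind these paralogs despite expressing them. How often this happens is unknown, so each serum needs testing. Neither the expected pattern nor a clean pre-immune control excludes it.

The student should first blot her own myoblasts beside mouse brain, measuring all three atlastins against purified standards. Expression in another species, tissue or age is no substitute. She should assign bands by their loss in the corresponding knockout tissue, then stain wild-type, target-null and paralog-null myoblasts identically. Signal remaining in target-null cells cannot be atlastin-1.

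Cross-reactivity calls for adsorption against the purified paralog and fresh validation, while an undetectable target calls for another cell type. Meanwhile, she can report labeling of the reticulum without attributing it to atlastin-1.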